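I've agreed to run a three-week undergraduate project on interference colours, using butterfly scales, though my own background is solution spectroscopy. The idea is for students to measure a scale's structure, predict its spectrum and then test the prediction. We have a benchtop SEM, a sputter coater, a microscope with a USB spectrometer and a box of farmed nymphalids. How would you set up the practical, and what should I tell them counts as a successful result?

I'd build the project around the lower lamina, the flat sheet on the scale's underside. In many nymphalids it acts as a single thin film, roughly 100 to 250 nm thick, so students can model it in a spreadsheet. Give each pair three patches of clearly different underside colour, favouring lightly pigmented scales. Buckeyes work well, but leave Morpho's multilayered ridges as an extension.

In week one, teach the optics on an oxide-on-silicon wafer of known thickness, then lift scales with a fine brush and lay them underside up on a black background. Use a 20x objective with the illumination aperture closed down, and take a dark and an aluminium mirror reference each session. Record five to ten scales per patch and keep those spectra sealed, since coating ruins the optics. Unlike a cuvette, a scale is rarely flat, so measure only bright, level areas.

Week two is for the SEM. Cut scales with a fresh razor or fracture them under liquid nitrogen, mount them edge-on and apply about 5 nm of metal. Measure several places per scale, correcting for tilt and coating. Try this yourself beforehand, because the lamina is near the limit of many benchtop instruments. If you can't resolve it, borrow an afternoon on a field-emission SEM, or have students fit thickness in air and predict how the reflection weakens in index-matching liquids.

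In week three, they calculate reflectance with the Airy formula for a film in air, using an index of 1.56, and commit to a prediction with an uncertainty band before unsealing the spectra. Warn them that a lamina can reflect as though thicker than its section, putting peaks and dips 40 to 80 nm to the red even with careful work. This doesn't happen on every setup, so check a few patches in your trial run. If you find a consistent offset, have students add it to their predictions for other patches.

Tell them that success means getting the patches in the right colour order and the spectra the right shape, with peaks and dips agreeing within their propagated uncertainty once any shared offset is allowed for. A 10 nm thickness error moves the blue peak of a 200 nm film by about 20 nm, so agreement within 30 to 40 nm after that correction is good. Absolute brightness will rarely match, and a mismatch they investigate properly deserves full credit.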